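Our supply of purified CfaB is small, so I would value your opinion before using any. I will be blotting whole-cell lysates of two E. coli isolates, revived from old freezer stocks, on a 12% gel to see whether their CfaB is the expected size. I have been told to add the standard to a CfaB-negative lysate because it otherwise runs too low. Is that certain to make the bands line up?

Expect close alignment for normal CfaB, though an exact match is not guaranteed. CfaB runs higher in E. coli whole-cell lysates than it does from purified fimbriae, and mixing brings the standard to about the native position. It will not close a gap caused by real mass, such as an uncleaved signal peptide, which is why the comparison is informative. The pure standard alone would make normal protein look too large.

Use the mixture on your first gel. Suspend the negative cells in the same buffer and at the same density as both isolates, since the correction depends on that match. Allow 500 ng of CfaB for the mixed lane and another 500 ng for a pure lane next to it. Include plain negative lysate to show cross-reacting bands. Mix everything 1:1 with 2x Laemmli buffer, then heat and load equal volumes.

Set aside 1 µg of your stock for this gel, and accept each isolate's CfaB as the expected size when it runs approximately level with the mixture.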